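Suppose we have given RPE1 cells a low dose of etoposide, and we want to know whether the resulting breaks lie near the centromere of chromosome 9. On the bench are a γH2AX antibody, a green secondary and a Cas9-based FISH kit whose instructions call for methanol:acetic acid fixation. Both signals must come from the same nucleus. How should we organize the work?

Stain first, and bring in the acid afterwards. Fix in cold methanol, complete both primary and secondary incubations, then give 20 minutes in 1:1 methanol:acetic acid at −20°C before FISH. Following the kit from the top would extract histones and erase nearly all your foci. Antibodies already bound stay put, with no formaldehyde needed. Expect about the same number of foci, although contrast and measured colocalization may decline. This has not worked equally well in every lab, so count a methanol-only coverslip alongside your finished one.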